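Under the microscope, a tumour cell with little cytokeratin can pass unseen among blood cells. Directly labelled antibodies that light up cytokeratin-rich cells miss most such dim ones, although a brighter, two-layer stain recovers many. A method proved on easy targets says little about faint ones.

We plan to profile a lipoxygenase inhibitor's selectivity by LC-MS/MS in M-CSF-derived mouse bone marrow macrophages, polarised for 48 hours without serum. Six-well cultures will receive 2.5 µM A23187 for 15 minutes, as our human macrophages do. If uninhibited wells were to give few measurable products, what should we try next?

The trigger has been inherited from cells that respond readily. Wherever responsiveness varies, such a test can leave real activity undetectable. The ionophore stands in for the direct stain, and scarce mediators for the dim cells, so we might abandon pathways that work. The staining remedy amplifies detection, whereas ours must raise production.

A23187 can stimulate these macrophages poorly. *Staphylococcus aureus*-conditioned medium can give substantially more COX and 5-, 12- and 15-LOX products, although whether stimulus or duration is responsible is unresolved. Experience differs between labs, so verify it.

1. Obtain one sterile-filtered batch.
2. Give each well 1.5 mL PBS containing 1 mM calcium chloride.
3. Add 15 µL (1%) for 3 hours at 37 °C, giving controls uninoculated broth.
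4. Check viability, a cell-free blank and induction of each product class before testing the inhibitor.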